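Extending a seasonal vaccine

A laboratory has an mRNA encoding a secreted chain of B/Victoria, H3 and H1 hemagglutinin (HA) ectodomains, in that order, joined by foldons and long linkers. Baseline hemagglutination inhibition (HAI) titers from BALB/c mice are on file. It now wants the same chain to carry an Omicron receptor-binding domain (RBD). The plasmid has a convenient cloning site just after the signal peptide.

Append the RBD at the C-terminus, giving signal peptide, B, H3, H1, RBD. Using the convenient site would put a domain ahead of B HA, which can lower HAI against B and even against neighboring H3. Flanking foldons and long linkers do not prevent this loss. Keep the repeated foldons as joints, but do not expect them to make positions interchangeable. Because the evidence is limited to mice and one B strain, confirm full-length secretion, immunize alongside the original fusion, and compare HAI against all three strains.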